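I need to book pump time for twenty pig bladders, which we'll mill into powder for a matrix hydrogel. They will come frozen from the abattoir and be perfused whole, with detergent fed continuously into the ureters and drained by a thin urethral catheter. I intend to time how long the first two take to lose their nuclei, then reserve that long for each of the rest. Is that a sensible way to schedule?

Your timing will come from a distensible sac emptying through a bottleneck. Washing in that arrangement can be limited by how slowly dirty liquid is replaced, and the sac spends the entire run under tension.

The catheter could therefore be setting your endpoint. Rat bladders that fill during perfusion retain more DNA and much less collagen and glycosaminoglycan than those that drain freely, probably owing to pooling and stretch. That hasn't been established for the thicker pig wall. If it holds, you would book needlessly long runs and deplete the matrix you want for your gel.

Settle the outlet before reserving anything. Since the tissue will be milled, you have no need for a closed organ. Cut the apex off a few pilot bladders, widely enough that the incoming detergent never accumulates, and run them beside catheterized ones at equal flow. Sample separate organs at each time point, so that biopsy holes don't become drains, and measure nuclei, thickness, and DNA and matrix per dry weight. If opening helps, book all remaining runs at the shortest time that clears the opened bladders.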